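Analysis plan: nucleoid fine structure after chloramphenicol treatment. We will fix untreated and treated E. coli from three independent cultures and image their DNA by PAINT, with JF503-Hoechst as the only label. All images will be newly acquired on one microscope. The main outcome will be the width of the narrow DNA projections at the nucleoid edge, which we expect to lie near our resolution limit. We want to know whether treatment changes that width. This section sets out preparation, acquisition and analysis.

Both groups will be imaged in Tris with cysteamine (MEA). PBS is customary because PAINT needs no switching buffer, but this probe gives fewer photons in it, and the added blur could hide a small change in width. Tris/MEA should lower localisation uncertainty by about a third while leaving binding times similar. The benefit is established for this probe in fixed E. coli, so no buffer pilot is needed. Our samples contain no photoactivatable protein that a thiol could impair.

1. We will permeabilise the fixed cells in 0.5% Triton X-100 for 45–60 minutes and wash them.
2. For each session, we will make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusting to pH 8.0 after the MEA is added. No oxygen scavenger is required.
3. We will titrate the probe upwards from 400 pM within the range of 400–800 pM, stopping before single-molecule spots overlap. Both groups will be inspected, since the optimum depends on growth and preparation.
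4. We will record 10,000–15,000 frames per field under highly inclined illumination at 1–5 kW/cm². Exposures will be 20–30 ms, to suit binding events of roughly 20–50 ms. The chosen settings will be identical between groups.
5. We will localise the spots, record photons per frame and estimate nearest-neighbour precision. Only then will we merge consecutive localisations for the final images.
6. We will measure each projection's full width at half maximum, average within each culture and report the treatment difference with a confidence interval, using cultures as replicates.

Our report will not credit the image quality to MEA itself, because the differences from PBS in pH, salt and buffer species could explain the entire gain. We will therefore use the complete recipe, unaltered, for every sample.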